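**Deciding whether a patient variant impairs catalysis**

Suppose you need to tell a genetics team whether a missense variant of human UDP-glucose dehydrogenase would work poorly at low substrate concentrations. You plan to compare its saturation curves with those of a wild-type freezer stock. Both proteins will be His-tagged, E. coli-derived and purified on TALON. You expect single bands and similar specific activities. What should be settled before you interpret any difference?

**Likely trouble.** The reference itself can mislead you. Ordinary purification leaves the inhibitor UDP-4-keto-xylose on about three quarters of wild-type subunits, unseen by gels or specific activity. It causes a lag and roughly doubles the apparent UDP-glucose Km, and the apparent NAD+ Km is very roughly ten to twenty times higher. You cannot assume that a variant carries an equal load, so the error need not cancel.

**Remedy.** Salt, dialysis and gel filtration will not remove it. Prepare both proteins with a borate wash, running every wash to baseline. Phosphate below is 50 mM Na/K phosphate, pH 7.8.

1. Load the TALON column and rinse with phosphate, 300 mM NaCl and 5 mM imidazole.
2. Rinse with phosphate and 1 M NaCl.
3. Rinse with phosphate and 10% glycerol.
4. Apply **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the 260 nm peak clears. Allow 20 column volumes as an initial estimate. Add no glycerol, since it complexes borate and lowers the pH.
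5. Elute with phosphate and 300 mM imidazole, then dialyze.

Wild type keeps its activity through this treatment. Confirm that the variant does too.

**Checking the freezer stock or a lingering lag.** Scan imidazole-free protein, about 7 mg/mL, in a short-path cuvette. Boil for one minute, cool, centrifuge and scan the supernatant. At matched path lengths, calculate:

Nucleotide per subunit = (supernatant A262 / 9,820) ÷ ((original A280 − supernatant A280) / 50,600).

Also follow 340 nm, preferably by stopped flow, with 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C. Wild type preincubated for five minutes in 1 µM UDP-xylose provides a positive control for the lag.

Try a longer wash first if nucleotide remains. A lag without nucleotide suggests a different cause. Base your report on preparations whose nucleotide content is close to zero.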